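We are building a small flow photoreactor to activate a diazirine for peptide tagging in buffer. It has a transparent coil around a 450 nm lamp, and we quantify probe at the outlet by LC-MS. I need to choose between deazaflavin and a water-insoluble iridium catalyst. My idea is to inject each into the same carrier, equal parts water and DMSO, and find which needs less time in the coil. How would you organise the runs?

Give deazaflavin its own aqueous carrier. Once it reaches the lamp it will start converting DMSO to dimethyl sulfone, hastening its own decay just as it would in a vial. Your shared carrier would exaggerate the residence time it requires.

Make its feed in pH 7.4 PBS with 10 µM catalyst and 100 µM diazirine, limiting DMSO to the 2% from your stocks. Run the insoluble iridium in the mixed carrier, flushing thoroughly between solvents. Better still, obtain a water-soluble analogue and compare both in PBS, where the tagging will happen.

Sparge the feeds with argon for 10 minutes and collect at residence times of 1, 2, 5 and 15 minutes. Spike the fractions with an internal standard and calculate percentage conversion as 100 × (1 − R/R₀). Here R is probe signal over standard signal, and R₀ comes from a lamp-off run in the same carrier.

How much DMSO costs you in flow is uncertain, so compare catalyst absorbance at inlet and outlet. Then verify your choice on the peptide in aerated buffer.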